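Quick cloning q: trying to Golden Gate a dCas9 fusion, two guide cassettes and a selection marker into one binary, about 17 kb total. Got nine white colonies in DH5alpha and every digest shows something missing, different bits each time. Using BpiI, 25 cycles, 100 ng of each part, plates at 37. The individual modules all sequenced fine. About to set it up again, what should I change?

Different deletions each time suggest recombination or misassembly, with smaller products transforming better. I'd change these together:

1. Switch to NEB Stable or a similar strain and grow everything at 30°C, since repeated guide cassettes can recombine. Electroporate if possible, after desalting.
2. Use equimolar parts, about 40 fmol per insert and 20 fmol of backbone. At 100 ng each, the small modules outnumber dCas9.
3. Run 50 cycles of 37°C for 3 minutes and 16°C for 4 minutes with fresh ligase buffer, then a final digestion and heat inactivation. Check first that every overhang, including the end linker's, has just one partner.
4. Pick the small colonies after two days, and screen about 24 by junction PCR.

If that fails, PCR across the junctions in the reaction itself. A missing junction identifies the faulty part. If all are present, try a lower-copy backbone or assemble in two stages.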